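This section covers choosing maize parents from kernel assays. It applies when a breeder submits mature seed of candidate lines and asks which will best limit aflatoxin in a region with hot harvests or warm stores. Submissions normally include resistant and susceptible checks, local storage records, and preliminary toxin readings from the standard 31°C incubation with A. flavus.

These readings reflect how much toxin the fungus makes against the resistance that living kernels offer at the incubation temperature. Heat can remove that resistance with little effect on the fungus, so preliminary winners may prove fully susceptible.

1. Retest every finalist concurrently at 31°C and 35°C, adjusting the upper setting to local records. This is the essential step, because the limited evidence cannot predict which lines will fail.
2. Use 10 g of intact kernels per flask at 25% moisture, gas-permeable stoppers, a regional isolate and five days of incubation, so that only temperature differs.
3. Complete two runs of at least three replicates to distinguish real changes from noise.
4. Require the checks to separate at 31°C, but retain hot runs in which they converge, since the loss may be real.
5. Record spores as well as toxin, because either can be high without the other.
6. Analyse log values for line, temperature and their interaction. Select for the lowest maximum mean toxin, since averaging across temperatures can conceal a collapse.
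7. Assay cut kernels separately, because wounds can also erase resistance.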